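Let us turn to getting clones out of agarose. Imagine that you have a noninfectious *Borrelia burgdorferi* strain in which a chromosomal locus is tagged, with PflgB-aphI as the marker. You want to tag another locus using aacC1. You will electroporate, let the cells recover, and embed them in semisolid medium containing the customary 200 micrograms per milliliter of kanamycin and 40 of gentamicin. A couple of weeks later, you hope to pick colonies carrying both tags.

What would a colony on that plate prove? It might be nothing more than your starting strain. The kanamycin cassette also gives some protection against gentamicin, perhaps because its enzyme acts weakly on that drug, although that explanation is untested. In liquid, expect it to take about 80 micrograms per milliliter to stop these cells, four times the usual amount. Forty falls short.

So keep your kanamycin as it is, and treat 80 as the floor for gentamicin. Before you electroporate, put the singly tagged parent through doubling concentrations, alongside unmarked cells and cells known to carry aacC1. You want a dose that stops the parent and leaves the aacC1 cells growing comfortably. Twice the parent's minimum inhibitory concentration is a fair starting guess.

Now, we cannot assume that liquid values carry over to agarose, so make that measurement in your plating medium too. On the day, plate just as many cells that received no DNA, and incubate them just as long. When those plates stay empty, pick your colonies and confirm the second tag by PCR.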